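A hasty reader, seeing stressed zebrafish beta cells recover from oxidation despite eight hours of methotrexate, would decide that the folate pathway it blocks contributes nothing. Yet a one-hour exposure leaves recovery incomplete. The longer treatment possibly inhibits another enzyme too, masking the deficit.

The opposite mistake arises with honey. Catalase removes its peroxide, but can also weaken its methylglyoxal, another antibacterial compound, so peroxide looks more important than it is. Both errors come from equating a reagent's total effect with its best-known action.

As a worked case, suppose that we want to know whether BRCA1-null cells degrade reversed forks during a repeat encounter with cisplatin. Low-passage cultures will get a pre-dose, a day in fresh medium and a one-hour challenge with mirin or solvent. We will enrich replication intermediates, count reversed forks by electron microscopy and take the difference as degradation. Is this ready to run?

Everything rests on one subtraction, which cannot separate two consequences of the same reagent. Mirin's best-known action, corresponding to peroxide removal, is to stop MRE11 resecting reversed arms. Its less familiar one concerns PRIMPOL repriming, in which forks skip lesions and leave gaps. The pre-dose strengthens this competitor of reversal. The likely error thus resembles the honey case: we would report substantial degradation where there may be little, and overlook the cells' change of strategy.

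The design needs additions, since mirin diminishes detectable gaps and may promote reversal itself. That explanation is tentative, but rescue does occur without extensive degradation. Run matched fibers, labeling for 20 minutes with IdU and 60 with CldU plus cisplatin. The challenge alone should shorten IdU tracts by roughly 30% unless mirin is present. Next, compare challenge alone with pre-dose plus challenge in isogenic BRCA1-proficient cells without mirin, replicating enough to detect a fall in reversal of about a third. Score internal gaps in every sample. Such a fall, with more gaps and intact tracts in pre-dosed deficient cells, supports suppressed formation even if mirin restores the count.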